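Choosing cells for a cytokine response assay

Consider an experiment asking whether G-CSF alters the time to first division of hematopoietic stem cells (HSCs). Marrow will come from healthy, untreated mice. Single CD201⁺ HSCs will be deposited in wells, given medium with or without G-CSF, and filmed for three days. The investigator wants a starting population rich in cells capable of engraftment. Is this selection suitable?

The deciding question is whether the stimulus comes before or after selection. In mice given G-CSF or LPS four hours earlier, CD201 is reduced, and a shortage of CD201⁺ cells cannot by itself be read as HSC loss. In this design, however, the marrow is unchallenged when sorted. Each cell is then followed by microscopy, so its inclusion never depends on its later staining. The standard selection applies.

Stain fresh marrow, exclude dead cells and doublets, and identify the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ population. Deposit its CD201⁺ members singly, since this fraction engrafts better. Confirm that each well holds one cell, assign wells from every donor at random to G-CSF or control medium, and record the time of first division or death. Compare the conditions within each donor.

Because this gate enriches lymphoid-biased HSCs and leaves out myeloid-biased ones, the findings describe the CD201⁺ fraction. That fraction meets the investigator's stated aim, and the sort should go ahead as designed.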